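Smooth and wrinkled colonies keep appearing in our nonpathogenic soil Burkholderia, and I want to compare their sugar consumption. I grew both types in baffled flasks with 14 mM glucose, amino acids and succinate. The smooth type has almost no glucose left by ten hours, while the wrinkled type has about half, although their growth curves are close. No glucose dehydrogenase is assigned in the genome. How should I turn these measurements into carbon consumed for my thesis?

The usual calculation multiplies glucose loss by six, but it wrongly counts glucose converted to extracellular gluconate as consumed. Burkholderia cultures can do this with no dehydrogenase assigned. Depending on the colony variant, gluconate may reach roughly 30–90% of the supplied glucose before being used later. That range rests on narrow evidence, so you need your own measurements. Your similar growth curves are a good reason to make them.

1. Grow replicate flasks of both types and retain some uninoculated medium. Collect cell-free supernatants from early growth through stationary phase. Sample closely as each type runs out of glucose, because their gluconate peaks need not coincide.
2. Quantify glucose and gluconate in the same samples by proton NMR with an internal standard, or by two enzymatic assays. Check whether 2-ketogluconate is present.
3. Define S as the sum of all three in mM. Net sugar carbon consumed is then 6 × [S(0) − S(t)] mmol/L. If a smooth culture held no glucose but 10 mM gluconate, it would have consumed 24 mmol/L, although glucose alone would suggest 84.
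4. Graph the separate compounds and S against growth. Use the spread among flasks to decide when S starts falling and whether the types really differ. Call the sugar supply exhausted only when S is gone.
5. Compare biomass with all the carbon removed, including amino acids and succinate, which can support growth while S stays level. Allow for respiration and secreted products, since consumption covers those as well as assimilation.

Be careful when explaining any difference in the peaks. Less gluconate could mean slower production or faster uptake, and concentrations cannot separate the two.

Until you have these data, describe your result as a difference in glucose disappearance. It sets a ceiling on each type's sugar carbon consumption, but does not show that the smooth type consumed more.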